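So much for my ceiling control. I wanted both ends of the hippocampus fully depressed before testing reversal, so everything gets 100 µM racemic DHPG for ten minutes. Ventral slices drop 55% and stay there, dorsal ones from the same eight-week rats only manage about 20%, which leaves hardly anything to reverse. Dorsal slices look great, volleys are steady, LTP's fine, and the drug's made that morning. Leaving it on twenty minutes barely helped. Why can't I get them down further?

Most likely the concentration is too low. In adult rat CA1, 100 µM racemic DHPG gives only about half-maximal LTD, and longer exposure does little to make up for that. Dorsal CA1 is also somewhat less sensitive and has a lower ceiling than ventral, so 20% is ordinary for healthy dorsal slices. Your ventral slices probably aren't saturated either.

Try 1 mM racemic, or about 500 µM (S)-DHPG, for ten minutes in both regions, which should at least double the dorsal depression. Dissolve it freshly in ACSF and check the pH. The plateau may differ in your preparation, so check that neighbouring slices give similar LTD at 1 and 3 mM racemic dorsally, and at 300 µM and 1 mM ventrally. Selectivity is uncertain this high, so confirm that volleys stay steady and combined mGlu1 and mGlu5 antagonists prevent the depression.

That still may not be saturation, because spaced applications can add depression where a longer one doesn't. Give three ten-minute applications separated by 30 to 40 minutes of washout, alongside an untreated time control. Call it saturated when another round adds less than about five percentage points, and treat ventral slices identically.

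If neither approach deepens the lasting depression, accept 20% as the dorsal ceiling under your conditions. Magnesium-free ACSF can enhance DHPG-LTD, but it brings in NMDA receptors and complicates the comparison.

Either way, you can test reversal by expressing recovery as a fraction of each region's LTD and adding a ventral group titrated down to the dorsal level. Start around 100 µM racemic for that group, or 30 µM if dorsal stays at 20%. If you're reversing with stimulation, include DHPG-naive slices so that ordinary LTP isn't mistaken for reversal.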